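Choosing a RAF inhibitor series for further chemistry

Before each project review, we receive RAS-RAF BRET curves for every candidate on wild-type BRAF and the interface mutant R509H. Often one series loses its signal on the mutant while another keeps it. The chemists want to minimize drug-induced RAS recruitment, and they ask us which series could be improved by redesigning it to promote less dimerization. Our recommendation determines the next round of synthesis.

1. Measure every candidate's affinity for both purified kinase domains before sorting the series. R509H can cost type I inhibitors several-fold in affinity while sparing type II, so sorting by lost signal may merely sort by lost binding. Use TR-FRET tracer displacement, with protein well below the IC50.

2. Convert each result using Ki = IC50 / (1 + [tracer]/Kd). Measure the tracer Kd on each protein, because the mutation can change that too.

3. Widen the cellular dose range wherever mutant binding is weaker, because the response may lie beyond the old top dose. Do not use the Ki ratio to correct the signal, since isolated domains need not predict occupancy in cells.

4. Run kinase-domain dimerization BRET at those doses. Type II compounds can still dimerize R509H, so their continued activity need not mean independence.

5. Recommend redesign on this evidence only where binding survives while dimers and recruitment both disappear. Mark candidates that fail either control as unresolved, so that synthesis is not committed to an untested mechanism.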